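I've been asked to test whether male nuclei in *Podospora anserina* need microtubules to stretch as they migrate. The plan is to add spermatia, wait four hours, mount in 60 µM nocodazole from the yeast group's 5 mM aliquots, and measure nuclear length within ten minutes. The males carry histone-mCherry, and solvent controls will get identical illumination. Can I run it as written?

Light damage is what most people would query, but identical illumination means that it can't by itself create a difference between groups. My hesitation is that one hand-me-down concentration will deliver a yes-or-no verdict on a different organism. Anything needing a harder push will be entered under "no". I remember that a major hydrogenase complex can be invisible on a gel stained in weak hydrogen and obvious in the pure gas, probably because it requires more than other forms do.

My equivalent of weak hydrogen would be 60 µM. If it leaves bundles in place, nuclei might go on stretching, and I'd report that microtubules play no role without ever having removed them.

So I need a dose check first. Getting rid of *Podospora* bundles on mounting can take about 350 µM, and even 175 µM can fail. There's no tested explanation, and labs don't all agree, so I won't take either number on trust. Those aliquots would put 7% DMSO on the slide at 350 µM, so I'll make a 33 mM stock and bring that down to about 1.1%, matched in controls. Using tubulin-GFP females, I'll work upward from 30 to 350 µM in near doublings, inspecting each fresh dilution for crystals. I'll measure nuclei at the first dose that clears trichogyne bundles before my measurements begin.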